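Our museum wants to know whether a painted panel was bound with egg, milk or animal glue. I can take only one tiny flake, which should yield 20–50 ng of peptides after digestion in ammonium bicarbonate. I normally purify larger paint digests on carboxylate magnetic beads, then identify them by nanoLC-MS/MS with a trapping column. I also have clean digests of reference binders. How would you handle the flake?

At this scale, your normal purification may lose diagnostic peptides, probably because they stick to surfaces. Supplement the digest with mixed-length polyethylene glycol (PEG) first, which especially helps hydrophobic peptides and can outweigh the loss entirely. Avoid using SDS for this job, as its tolerable level shrinks from about 5% at 250 ng to about 0.1% at 10 ng.

The benefit is unconfirmed for paint, so begin with your references at matching amounts. Run triplicates with no PEG, 0.01% and 0.1% alongside unpurified material. Plot log2 intensity ratios against retention time, and pick the smallest dose giving full benefit, watching the late peptides.

For 0.1%, combine 14.25 µL digest and 0.75 µL of 2% aqueous PEG (equal shares of 200, 400, 600, 3000, 4000 and 8000). Dilute that stock tenfold for 0.01%. Bind for 5 minutes with 6 µL washed beads (50 µg/µL, equally hydrophilic and hydrophobic) and 399 µL acetonitrile. Capture magnetically for 2 minutes, give two 500 µL acetonitrile washes, and extract twice into 54 µL of 2% acetonitrile. Spin (20,000 × g, 10 minutes), then concentrate and acidify the liquid, finishing with 0.001% PEG 20,000.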